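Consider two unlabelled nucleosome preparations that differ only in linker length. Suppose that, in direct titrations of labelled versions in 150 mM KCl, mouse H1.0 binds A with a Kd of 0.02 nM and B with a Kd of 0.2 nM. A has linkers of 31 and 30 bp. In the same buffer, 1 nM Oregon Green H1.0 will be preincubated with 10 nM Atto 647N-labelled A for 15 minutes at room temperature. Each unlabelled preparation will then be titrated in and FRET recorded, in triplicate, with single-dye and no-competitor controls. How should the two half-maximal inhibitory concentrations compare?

First we work out where the H1 is. With 10 nM labelled A and a Kd of 0.02 nM, essentially all of our 1 nM H1 is bound, so the competition measures how it partitions between nucleosomes.

At half signal, 0.5 nM H1 remains on labelled A, leaving 9.5 nM of that nucleosome empty. The other 0.5 nM sits on competitor. Equal affinity requires 9.5 nM empty competitor, or 10 nM in total. Tenfold weaker affinity requires 95 nM empty competitor, or about 96 nM in total.

Will we reach that equilibrium? If H1 stayed stuck on A, both curves would shift right and their ratio could reflect kinetics. But electrostatically assisted association at roughly 10⁸ to 10⁹ per molar per second implies dissociation half-times of about six minutes to half a minute. H1's flexible tail can also help it transfer directly between nucleosomes, which speeds exchange without changing the endpoint. Readings at 30 and 60 minutes should confirm a plateau.

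Could FRET fall for some reason other than exchange, such as H1 bridging two nucleosomes or the particles aggregating? To distort our ratio seriously, those species would need to hold much of the H1 near the midpoints. Here we have at least ten nucleosomes per H1, submicromolar concentrations and 150 mM KCl, so there is little charge neutralisation to drive aggregation, and bridges should be mostly transient. Extra weak sites are also unlikely to compete much with so many empty high-affinity ones.

We therefore expect B's half-maximal inhibitory concentration to be about ten times A's, roughly 100 nM versus 10 nM. Both lie far above the Kds because labelled A sets the concentration scale, but their ratio preserves the affinity difference. Taking B up to about 1 µM should define most of its curve.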